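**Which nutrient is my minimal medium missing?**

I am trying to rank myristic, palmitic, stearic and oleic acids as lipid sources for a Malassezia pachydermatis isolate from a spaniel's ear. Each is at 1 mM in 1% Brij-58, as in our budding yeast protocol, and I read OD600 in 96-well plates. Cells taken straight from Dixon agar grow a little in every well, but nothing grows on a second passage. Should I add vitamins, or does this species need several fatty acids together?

**Best answer**

Change the carrier before adding anything. Brij-58 works for S. cerevisiae synthase mutants, but lipid-starved M. pachydermatis and M. furfur fail to grow in it even on 1 mM palmitic or oleic acid. Your first passage may have been living on lipid brought from the agar. Diluting the Brij will not rescue things, and nobody knows whether it inhibits the cells or fails to deliver the acid.

Those same two acids each give efficient growth in 1% Tergitol NP-40, which feeds nothing by itself. Take care when ordering, because Nonidet P-40 is a different product.

1. Pick colonies from modified Dixon agar into water, with no Tween.
2. Shake about 5 million cells per ml for three days at 33°C in minimal medium lacking lipid and detergent. Expect roughly three quarters to survive.
3. Make each acid up at 5–10 mM in 10% Tergitol. Warm until dissolved and filter. Rewarm the saturated ones before pipetting.
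4. Give each well 120 µl of minimal medium, 15 µl of stock and 15 µl of starved cells.
5. Include Tergitol without acid, starved cells in Dixon medium, and 2 g/l ox bile with Tergitol.
6. Read OD600 hourly for 72 hours with shaking at 33°C, subtracting a cell-free blank for each supplement.
7. Look at the wells under a microscope, as palmitic and stearic acids can form aggregates that raise the reading.

The Tergitol control should remain clear, Dixon cultures should restart in about a day, and bile should beat any single acid. Expect palmitic and oleic acids to be similar, stearic modest and myristic poor. That last result applies to the free acid only, since myristate reportedly works as a phospholipid.

All this rests on one strain per species, and the Brij failure is less well documented in yours. Use your first plate to run both detergents with and without palmitic acid.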